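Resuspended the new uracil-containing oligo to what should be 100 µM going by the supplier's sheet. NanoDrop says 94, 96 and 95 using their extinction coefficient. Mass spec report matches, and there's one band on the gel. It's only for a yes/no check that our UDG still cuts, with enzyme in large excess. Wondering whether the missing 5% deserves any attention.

No, the missing 5% needs no attention, so go ahead with the UDG check. Your readings agree well, and a difference that small is within the combined uncertainty of the supplier's stated yield, your resuspension volume and the NanoDrop. The matching mass and single band cover identity and purity, and with enzyme in large excess, the answer will be the same at 95 or 100 µM. Label the tube 95 µM and store aliquots at −20 °C.

For the check itself:

- About 10 pmol of oligo with 1 to 5 units of UDG for 30 minutes at 37 °C is plenty for a fluorescent label or SYBR Gold detection.
- UDG removes the base but leaves the backbone intact, so add NaOH to 0.1 M and heat at 95 °C for 10 minutes to break the abasic site.
- Run it on a 15 to 20% denaturing gel beside a no-enzyme control given the same alkali and heat.

Loss of the full-length band in the enzyme lane, with shorter product appearing, means your UDG is working.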